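A bright nucleus after bleaching and restaining is easily mistaken for a new antibody signal. If that channel previously held AZDye 488 attached to the replication label EdU, however, the old signal is still there. For unknown reasons, it withstands the borohydride that bleaches antibody dyes.

Cytometry users make a related misjudgment when they avoid fixing bacteria to protect loose, amino-bearing capsules. Polyclonal antibodies can still recognize these coats after dilute formalin, which probably also holds them on. Both mistakes come from assuming that a chemical has abolished something detectable.

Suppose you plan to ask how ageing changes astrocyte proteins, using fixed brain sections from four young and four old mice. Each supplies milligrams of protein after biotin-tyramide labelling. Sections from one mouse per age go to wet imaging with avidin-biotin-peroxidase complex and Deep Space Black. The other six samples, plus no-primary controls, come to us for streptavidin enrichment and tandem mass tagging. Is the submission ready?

This design treats stained biotin as gone, just as those users dismiss the old dye or the capsule's antibody sites. It is still covalently attached, and hot detergent probably releases the avidin covering it. You would lose two animals and widen confidence intervals by about 30%, making age effects harder to detect.

Please send all eight samples, without permanent mounting. Sections given this stain remain usable after hot SDS lysis. We sonicate each in 4% SDS, 1% deoxycholate and 50 mM triethylammonium bicarbonate, then heat at 99 °C for one hour. The evidence is limited and allows small effects on individual proteins, so mark the stained tubes. We will randomize channels and check that their unnormalized totals and overall profiles agree with unstained samples of the same age.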